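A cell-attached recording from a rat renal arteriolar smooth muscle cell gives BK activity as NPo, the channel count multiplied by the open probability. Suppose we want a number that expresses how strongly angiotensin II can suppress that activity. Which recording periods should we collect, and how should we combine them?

Fractional inhibition is one minus the ratio of treated to reference activity. Angiotensin II alone raises calcium without detectably changing NPo, so a resting reference yields roughly zero. With calcium already held high by ionomycin, however, the agonist leaves only about a tenth of the activity.

Both terms must therefore come from that state. Record in calcium-containing saline with 1 µM ionomycin, then add 100 nM angiotensin II, giving:

Inhibition = 1 − NPo(angiotensin II plus ionomycin)/NPo(ionomycin).

Compare with vehicle-treated cells to account for time, and present the value as inhibition at high calcium.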